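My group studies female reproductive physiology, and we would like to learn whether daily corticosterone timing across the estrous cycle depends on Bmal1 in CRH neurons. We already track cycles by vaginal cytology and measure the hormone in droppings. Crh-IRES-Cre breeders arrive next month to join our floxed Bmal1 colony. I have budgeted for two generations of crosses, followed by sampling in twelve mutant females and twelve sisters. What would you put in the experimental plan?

Budget for a third generation. Two crosses give you Crh(Cre/+); Bmal1(fl/fl) animals, and that single Cre copy can leave both paraventricular BMAL1 and the hormone rhythm intact. You might wrongly conclude that females do without this clock.

Intercross those animals and select Crh(Cre/Cre) daughters, about one pup in eight, using assays for both the knock-in and wild-type Crh alleles. Also raise Crh(Cre/Cre); Bmal1(+/+) females to reveal insertion effects. Proceed only if their hormone rhythms, cycles and CRH neuron counts are normal.

The sparse evidence comes from males, and other labs' findings are mixed. Check your own one-copy and two-copy floxed females by co-staining CRH and BMAL1, with intraventricular colchicine 24 hours before perfusion. Expand only after seeing selective BMAL1 loss.

After a week of habituation and one dark day, collect feces in four-hour bins in continued darkness, extending the usual three days to cover a cycle. Divide each female's daily mean at circadian times 10–18 by her mean at 22–6, assess peak clustering with a Rayleigh test, and compare matching estrous stages.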